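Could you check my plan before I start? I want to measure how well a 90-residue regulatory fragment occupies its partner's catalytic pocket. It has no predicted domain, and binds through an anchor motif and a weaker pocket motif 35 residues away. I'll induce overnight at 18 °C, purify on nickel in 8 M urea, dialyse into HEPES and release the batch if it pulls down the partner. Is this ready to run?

Your plan treats whatever lies between the binding sites as expendable. Yet parts that seem idle often hold the active ones in place, so disrupting them understates binding. In yeast two-hybrid tests, cutting off a membrane anchor can erase a real interaction, possibly because it positions the partners.

Your spacer may similarly align the motifs through local structure that dialysis won't restore. The anchor would still give a pull-down, and you would underestimate pocket occupancy. The evidence is limited to one protein pair, but native purification is an easy precaution.

Lyse cold with lysozyme in 50 mM phosphate, pH 8, and 300 mM NaCl, using 10, 20 and 250 mM imidazole for lysis, washing and elution. Avoid urea, guanidine and heat throughout. Because overall binding can hide most of the damage, release batches on their ability to displace a fluorescent pocket-specific probe.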